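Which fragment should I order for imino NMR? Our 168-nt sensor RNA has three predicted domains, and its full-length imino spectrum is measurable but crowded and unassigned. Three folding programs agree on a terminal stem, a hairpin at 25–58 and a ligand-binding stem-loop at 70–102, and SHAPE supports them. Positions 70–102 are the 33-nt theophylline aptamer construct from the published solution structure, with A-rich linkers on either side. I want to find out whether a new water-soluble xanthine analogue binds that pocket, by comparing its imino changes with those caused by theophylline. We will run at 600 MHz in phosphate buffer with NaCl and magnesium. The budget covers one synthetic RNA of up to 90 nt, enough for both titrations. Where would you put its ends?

Your comparison needs imino peaks that are resolved and can be tied to the binding pocket. The full RNA gives neither, and a 90-nt piece would retain much of the crowding while requiring fresh assignments. Positions 70–102, however, match a construct whose structure was solved by NMR, so its theophylline-bound spectrum should be recognisable.

Consider first what cutting it out might remove. The pocket could in principle depend on another domain, but this aptamer binds on its own. Its ends could pair elsewhere in the sensor, but the folding programs and SHAPE support the local stem-loop, and the A-rich linkers offer little competing pairing. Fraying is no reason to extend it either, because the construct includes its own closing stem.

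Once dissolved at NMR concentration, a hairpin can pair with a second copy to form a duplex. Ordinary heating and snap cooling while dilute should favour the hairpin, and adding magnesium afterwards avoids cleavage while hot. Your buffer then supplies the magnesium needed for tight binding.

Then the ligands go in. Theophylline binds tightly enough that it could linger through buffer exchange and obscure the second titration, so each compound needs its own half of the RNA. The analogue is water-soluble, which removes cosolvent shifts as a concern. It might stack on a helix end, but that should mainly nudge terminal peaks, whereas pocket binding should change the core signals that theophylline changes. The shifts need not be identical, and weaker binding may show as broadening.

I would put the ends at 70 and 102 and order exactly that 33-nt RNA, without linkers. Fold it as one batch, divide it, and run theophylline first, checking that the expected bound-state iminos appear before titrating the analogue into the other half. I am very confident in this fragment, and I expect its answer to carry over to the same pocket in the full sensor.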